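PET scanning can follow injected cells around the body, provided that they are first loaded with a radioactive metal. Cells that die, however, release the metal, which circulates and lodges in bone. The scan then credits the skeleton with cells that aren't there. A metal-binding drug helps the animal excrete the loose label.

The difficulty is a general one. When a signal is more durable than the thing it represents, finding it later doesn't establish that the thing is still present.

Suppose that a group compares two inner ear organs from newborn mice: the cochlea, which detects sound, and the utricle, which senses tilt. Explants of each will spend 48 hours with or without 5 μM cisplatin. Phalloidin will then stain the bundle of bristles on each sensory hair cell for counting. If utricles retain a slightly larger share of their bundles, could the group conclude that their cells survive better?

The bundle, like the metal, may outlast its cell. In these cochlear cultures it does: cisplatin decapitates some hair cells, leaving bundles with nothing beneath them, and does so more often than gentamicin, for which bundle counts are adequate. Whether utricles behave likewise is only a suspicion. If they retain more remnants, their apparent advantage could be false. If many of their cells live on without bundles, it could be understated.

The scanning remedy doesn't carry over, because there is no circulating label to flush away. Instead, stain both organs for myosin VIIa, which marks hair cell bodies, and follow each bundle down through individual optical sections. Tally bundles with bodies, bundles alone and bodies alone. Compare intact survival using only the first category, expressed against each organ's own untreated control, and report the bundleless bodies alongside it.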